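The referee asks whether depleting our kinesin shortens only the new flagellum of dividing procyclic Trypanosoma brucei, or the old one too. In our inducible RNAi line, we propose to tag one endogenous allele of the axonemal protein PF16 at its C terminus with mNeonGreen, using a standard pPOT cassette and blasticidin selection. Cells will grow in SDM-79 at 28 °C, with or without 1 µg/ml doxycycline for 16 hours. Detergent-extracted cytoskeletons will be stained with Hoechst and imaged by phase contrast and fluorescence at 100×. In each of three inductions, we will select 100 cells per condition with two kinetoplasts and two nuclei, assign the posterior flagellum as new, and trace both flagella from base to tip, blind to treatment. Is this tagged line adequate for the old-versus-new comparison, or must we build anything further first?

The tag is the first thing I would question, since PF16 is a working central pair protein, and standard C-terminal tagging also replaces its 3′ UTR, which can alter expression. But you retain an untagged allele, both conditions carry the tag, and you are measuring length, with phase contrast as a check on where the signal ends. Blasticidin is likewise shared, and 1 µg/ml doxycycline is a routine dose, unlikely to affect length by itself. Detergent removes the membrane and soluble PF16 but preserves the axoneme, which is what you want to trace.

Could you misassign the flagella? A short new flagellum can reduce basal body separation, but it should still be the posterior one in cells with two resolved kinetoplasts. Selecting those cells may exclude the worst affected, which would tend to understate the effect.

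That leaves the 16 hours, which allow division as well as depletion. Assuming a typical cycle of about nine hours, the cells you score were born around eight hours after induction. Roughly half inherited the flagellum their mother had just built, possibly while the kinesin was already declining, and that is now their old flagellum. A short old flagellum could therefore have been built short without ever shrinking. PF16 fluorescence looks the same either way.

Does that call for a pulse-labelled line to date each flagellum? I don't think so, because the other half or so inherited flagella essentially completed before induction. If only assembly is affected, a substantial group of old flagella should remain at control length. If mature flagella shrink, that group should shift downward too. Your 300 cells per condition should reveal a clear difference between those outcomes, although a mean alone would hide it. An earlier sample would help further, since its old flagella would largely predate depletion.

I am fairly confident that the tagged line is adequate, so go ahead without building anything further. Add a harvest at about eight hours from the same inductions, and show the referee paired old and new lengths for individual cells.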